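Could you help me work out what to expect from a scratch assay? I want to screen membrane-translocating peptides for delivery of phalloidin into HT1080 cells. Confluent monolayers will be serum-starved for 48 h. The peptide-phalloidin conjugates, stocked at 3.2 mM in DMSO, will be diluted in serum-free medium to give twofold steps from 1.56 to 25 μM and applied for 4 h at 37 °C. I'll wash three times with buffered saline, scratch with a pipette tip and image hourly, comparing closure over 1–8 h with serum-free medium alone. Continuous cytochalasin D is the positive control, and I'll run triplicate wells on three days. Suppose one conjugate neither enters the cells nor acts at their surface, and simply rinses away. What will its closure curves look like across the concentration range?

I'll start with what goes into the well. The conjugate sits in the medium for four hours, perhaps losing a little to the plastic, and then leaves with the washes. Since it neither enters cells nor acts at their surface, no phalloidin reaches actin. Could the scratch let leftover conjugate into torn cells? The three washes come first, so only a trace should remain, far too little to stall the whole wound edge.

The DMSO takes a different route, because it does enter cells. Diluting 3.2 mM to 25 μM is 128-fold, giving about 0.78% DMSO at the top dose, then 0.39%, and down to about 0.05%. My medium-only control has none, so a lasting solvent effect could look like dose-dependent delivery. For that, though, four hours below 1% would have to injure the cells enough to slow them for hours after removal. Serum starvation may make them somewhat more sensitive, but this exposure is usually tolerated, and DMSO diffuses out quickly during washing. I'd expect little or no residual effect, although a 0.78% vehicle well is a cheap addition.

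That leaves the measured gap, which over eight hours in starved cultures closes mainly by migration. The starvation and washing are shared with the control, so they shouldn't separate the curves.

I expect the curves at all five concentrations to overlap the medium-only curve within normal scatter, with steady closure over 1–8 h and no dose trend. Continuous cytochalasin D should stand apart, with little closure.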